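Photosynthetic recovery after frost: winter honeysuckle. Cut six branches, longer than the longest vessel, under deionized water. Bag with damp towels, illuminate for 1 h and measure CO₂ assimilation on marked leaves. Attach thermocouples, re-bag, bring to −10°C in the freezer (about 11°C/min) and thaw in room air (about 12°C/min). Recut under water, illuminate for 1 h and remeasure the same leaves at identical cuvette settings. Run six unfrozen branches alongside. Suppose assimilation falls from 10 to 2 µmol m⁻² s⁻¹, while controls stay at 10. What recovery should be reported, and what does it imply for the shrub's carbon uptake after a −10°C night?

Your unfrozen branches show that cutting, bagging and waiting do not depress assimilation, so the loss comes from the freeze-thaw treatment. The question is whether that treatment resembles a frost. Long branches cut under water suit studies of xylem embolism, where the conduits are dead. Photosynthesis depends on living mesophyll, whose survival depends strongly on how ice forms.

On a natural night, leaves cool at roughly one to a few degrees per hour. Ice starts outside the cells at mild subzero temperatures, and water has hours to leave them, which is how hardy leaves tolerate freezing. Your 11°C per minute is 660°C per hour, taking the leaf from zero to −10°C in under a minute. With no deliberate nucleation, the tissue is likely to supercool and then freeze abruptly, before the cells can dehydrate. That favors lethal intracellular ice, and the equally fast thaw adds rehydration stress. This could readily account for most of an 80% loss in leaves that would survive the same minimum outdoors.

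The early measurement also matters. After one hour, stomatal closure or embolism that recutting did not remove could still limit uptake, so the low rate alone does not prove permanent injury. Conductance, intercellular CO₂, Fv/Fm and a next-day reading would help separate these from cell damage.

Report assimilation as 20% of both the initial and control values, measured one hour after rapid freezing to −10°C and thawing, and state both rates. It does not show that the shrub loses 80% of its uptake after a −10°C night. Acclimated winter honeysuckle would probably recover much more fully. To estimate that, nucleate ice near −2°C, cool at about 1 to 2°C per hour, hold at −10°C for a few hours and thaw slowly, or measure attached leaves before and after a natural frost.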